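A hasty reader of recordings from a hyperexcitable fly synapse would conclude that its large spontaneous signals mean large packets of transmitter. Probably several ordinary packets are being released at once, and the electrode registers their sum. In general, an event that looks single can carry the contents of several contributors.

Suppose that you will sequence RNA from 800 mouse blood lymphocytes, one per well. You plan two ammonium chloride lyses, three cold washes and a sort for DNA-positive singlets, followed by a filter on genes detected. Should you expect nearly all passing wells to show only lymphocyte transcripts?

This plan also equates one event with one contributor, so look for material that could be added unseen.

| Synapse | Sort |
|---|---|
| One signal | One DNA-positive droplet |
| Assumed single packet | Lymphocyte |
| Probable extra packets | Probable red cells, lacking nuclei |
| Inflated amplitude | Added globin RNA |
| False "large packet" | False "globin-expressing lymphocyte" |

The analogy cannot supply a frequency. On the thin evidence available, expect globin in around 40% of passing wells, mostly at an intermediate level and occasionally very high. That is too many to discard as outliers.

- Score each well as the mean log(normalised counts per million + 1) of Hba-a1, Hba-a2, Hbb-bs and Hbb-bt.
- Set tiers at the valleys in your histogram, treating them as categories and not red-cell counts.
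- Keep clear lymphocytes with adequate non-globin depth, and use tier as a covariate in expression tests.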